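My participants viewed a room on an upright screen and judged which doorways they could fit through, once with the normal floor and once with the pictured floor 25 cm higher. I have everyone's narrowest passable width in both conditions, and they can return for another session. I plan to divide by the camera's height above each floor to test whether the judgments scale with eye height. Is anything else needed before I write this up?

That calculation could show scaling failing when it holds. Perceived eye level can lie far from the vanishing point and rise with the floor, so viewers may lose less than 25 cm of eye height.

Bring them back under identical viewing conditions. For each person and scene, average six to ten settings of a horizontal line to perceived eye level. Compute H = hD/d, where h is the setting's on-screen height above that scene's doorway base, D is simulated doorway distance and d is screen distance. Subjective scaling is still unproven, so compare both width/H and your geometric ratio across floors, and report both.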